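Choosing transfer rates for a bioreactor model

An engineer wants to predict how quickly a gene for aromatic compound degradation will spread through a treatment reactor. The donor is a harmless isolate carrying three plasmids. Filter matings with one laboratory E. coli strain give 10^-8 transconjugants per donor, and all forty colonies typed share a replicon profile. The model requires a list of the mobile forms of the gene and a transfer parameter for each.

Entering one form with a frequency of 10^-8 could be badly wrong. Such rare colonies may contain rearranged plasmids that transfer readily once formed. Moreover, the recipient can determine which forms are recovered, even among recA⁻ laboratory E. coli, so deeper sampling of one strain may leave the list incomplete.

1. Above all, vary the recipient. Grow about four independent donor cultures and split each among counterselectable DH5α, HB101 and a non-K-12 strain.

2. Screen 20–30 colonies per recipient, drawn across matings, for the gene and every replicon. Finding a class of proportion p with 95% probability takes ln(0.05)/ln(1−p) independent colonies, or 29 for 10%, within that recipient only. Keep the counts separate, and add another recipient if they conflict.

3. Compare products with the donor's plasmids by sizing and restriction digestion, or by long reads. Slight enlargement with gain of the gene suggests transposition, while two replicons on one molecule indicate fusion. A solitary replicon may still have needed a helper.

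4. Transform each product into a common plasmid-free host and mate again into both a common recipient and the original one. An increase, which can reach a millionfold or more, suggests that rearrangement limited the first cross. No transfer suggests helper dependence.

5. Test the original gene-bearing plasmid alone, with the suspected helper, and with a transfer-defective helper. Transfer only with the intact helper demonstrates dependence. Give detection limits for negatives.

Model formation and onward spread separately. The rearrangement frequency is roughly the first-round frequency divided by the conjugative plasmid's own transfer frequency. If the latter were 10^-2, the estimate would be 10^-6.

The recipient effect rests on limited evidence, its mechanism is unknown, and findings differ among laboratories. Check for it in the separate counts, and do not treat proportions on plates as rates in the reactor.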